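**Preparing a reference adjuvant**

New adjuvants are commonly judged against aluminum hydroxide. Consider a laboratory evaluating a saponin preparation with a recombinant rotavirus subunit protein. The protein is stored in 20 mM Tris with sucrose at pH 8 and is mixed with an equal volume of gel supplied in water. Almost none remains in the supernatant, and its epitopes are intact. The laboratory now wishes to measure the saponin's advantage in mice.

Begin with the salt content of the injected mixture. Calculate I = ½Σcz², where c and z are the concentration and charge of each ion. Here dilution leaves 10 mM Tris, giving an ionic strength near 5 mM. Such preparations can be weakly immunogenic despite excellent adsorption, so part of the saponin's apparent advantage could come from a handicapped reference.

Reformulate to final concentrations of 140 mM NaCl, 5 mM Tris and 2% sucrose, pH 8. Equal-volume mixing requires twice these concentrations in the protein solution. PBS is an alternative, although phosphate competes for the gel surface. Measure binding and epitope integrity again, accepting 70–80% adsorption, and standardize mixing and holding times.

Let the animals' antibody responses select the reference. Test candidates at one aluminum dose and three antigen doses covering a hundredfold range, include unadjuvanted protein, and sample after each immunization.

Salt may act by screening charge and aggregating particles, but this is unproven, and the benefit is not established across antigens. Retaining the original buffer as an extra arm tests it directly.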